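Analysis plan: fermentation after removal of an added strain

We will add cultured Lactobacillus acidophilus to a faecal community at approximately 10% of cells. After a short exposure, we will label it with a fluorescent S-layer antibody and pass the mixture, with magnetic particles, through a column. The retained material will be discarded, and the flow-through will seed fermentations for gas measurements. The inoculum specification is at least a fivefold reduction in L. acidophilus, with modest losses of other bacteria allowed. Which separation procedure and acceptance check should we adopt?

The retained fraction goes into the waste, so its purity has no bearing on our measurements. Capture of L. acidophilus does bring other species into that fraction, even with a selective antibody. If we were assigning genes or activities to the eluted cells, we would reduce the carry-over with 0.25% (w/v) trypsin-EDTA for 15 minutes at 37 °C, after bead binding and ahead of the column, and then verify purity.

Our purpose is depletion. Whether the additional cells are held by the target, the antibody, the beads or the column, the consequence is a small loss from the inoculum, which the specification permits. It also permits the traces of target that can pass through.

We will therefore label, bind the particles, wash and load in the ordinary separation buffer, with no enzyme treatment. We will measure the proportion of fluorescent target cells in the input and flow-through by cytometry, and divide the first by the second. Every flow-through with a ratio of five or more will go forward to fermentation.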